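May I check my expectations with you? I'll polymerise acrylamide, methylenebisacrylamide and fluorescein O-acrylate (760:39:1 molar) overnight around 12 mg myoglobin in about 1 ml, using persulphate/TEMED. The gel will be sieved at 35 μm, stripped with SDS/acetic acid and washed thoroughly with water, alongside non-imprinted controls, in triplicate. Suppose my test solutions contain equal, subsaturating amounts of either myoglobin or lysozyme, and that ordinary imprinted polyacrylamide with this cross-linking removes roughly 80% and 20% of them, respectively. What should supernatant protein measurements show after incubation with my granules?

Your benchmark polymer lacks fluorescein, so the first question is whether the label spoils the cavities. It is only one monomer in 800. For a typical gel of roughly 6%, that means about 1 µmol of dye against 0.7 µmol of template, spread throughout the network. Substantially weaker binding would require it to disrupt most cavities, which is unlikely when acrylamide supplies nearly all the contacts. Its negative charge could attract some extra lysozyme, which is strongly cationic, but so little charge should matter only modestly in a buffer with ordinary salt levels.

Template leakage would not cancel against your non-imprinted controls, because they never contained myoglobin. It would inflate supernatant protein and understate binding. However, stripping and thorough washing should leave mostly trapped template, and the ordinary polymer faces the same issue. A buffer-only incubation of the granules will reveal any background.

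I would expect your granules to behave much like the unlabelled polymer, leaving roughly 20% of the myoglobin and 80% of the lysozyme in the supernatant, each measured against its own standard. The non-imprinted controls should leave most of both proteins in solution, without that strong preference for myoglobin.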